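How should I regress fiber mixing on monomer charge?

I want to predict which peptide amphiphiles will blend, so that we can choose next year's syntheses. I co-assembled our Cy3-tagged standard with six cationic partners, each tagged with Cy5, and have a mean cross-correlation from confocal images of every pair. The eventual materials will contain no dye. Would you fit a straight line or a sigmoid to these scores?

Best answer: Validate the scores before fitting either. Dyes can bias each pair differently, even with sparse labeling, so your model might learn label effects. Remake every pair with Cy3 and Cy5 reversed, and compare means and per-fiber distributions separately. If pairs reorder, or shifts rival the gaps between them, abandon those scores. Averaging need not rescue them. Rank unlabeled blends by agreement between circular dichroism, where departure from the composition-weighted pure signals suggests mixing, and hydrogen/deuterium exchange, where mixed monomers approach similar kinetics. Choose syntheses from that qualitative order.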